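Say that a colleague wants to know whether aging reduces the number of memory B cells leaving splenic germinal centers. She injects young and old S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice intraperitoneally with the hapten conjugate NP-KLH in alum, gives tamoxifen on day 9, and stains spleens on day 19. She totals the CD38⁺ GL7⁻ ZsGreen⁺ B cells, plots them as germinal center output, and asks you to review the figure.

Taken at face value, the figure could credit germinal centers (GCs) with cells they never made. S1pr2-CreERT2 also marks activated B cells. In lymph nodes responding to protein, as much as half of the marked memory has divided little recently and may have arisen outside GCs. A ten-day wait lowers that share without eliminating it. Labs differ in what they find, and the pattern is not established for haptens or spleen, so she should examine her own cells at both ages.

She should repeat the stain with IgD, IgM, CD80 and PD-L2, alongside controls given no tamoxifen or only adjuvant. The figure can probably stand if marked CD38⁺ GL7⁺ IgD⁺ activated cells are scarce and marked memory is largely switched or CD80⁺ PD-L2⁺. Failing that, she should sequence the marked IgD⁺ memory. Substantial mutation throughout would favor her original reading. Many nearly unmutated antibodies would point to a mixed population, which is also what she should assume until she has looked.

An NP-binding gate is no shortcut, as bait can overlook most memory and concentrate the little-divided cells. A switched-only gate would sacrifice unswitched GC progeny, though it is the first thing to try if further crosses are impractical. Her conclusion would then cover only IgM⁻ IgD⁻ memory.

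If the cells are mixed and she wants every isotype, she should try recording division history. This requires adding Vav-tTA and tetO-H2B-mCherry to her line, so that each division under doxycycline dims the red signal. Mice receive 2 mg intraperitoneal doxycycline on day 6, followed by six days of water containing 1 g/L doxycycline and 5% sucrose. They get 12 mg oral tamoxifen on day 9, and spleens are taken on day 19. Within CD38⁺ GL7⁻ ZsGreen⁺ B cells, she should select those as dim as GC cells (four or more divisions), with follicular cells as the bright reference. She should then replot those counts by age as "predominantly GC-derived memory."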